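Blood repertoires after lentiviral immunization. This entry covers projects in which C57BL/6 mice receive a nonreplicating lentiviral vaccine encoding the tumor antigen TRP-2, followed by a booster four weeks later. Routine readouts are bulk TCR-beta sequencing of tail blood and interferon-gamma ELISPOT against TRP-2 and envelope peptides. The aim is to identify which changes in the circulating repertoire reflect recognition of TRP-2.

Bulk diversity registers every clonal expansion, whatever provoked it. Empty vector alone can cut it roughly tenfold, rivaling a vaccine whose ELISPOT response points overwhelmingly to the insert.

1. Sequence an empty-vector group alongside the vaccine group, before and after each dose. Match production, dose, route and schedule. This matters most, since peptide ELISPOT misses responses to anything left out of the well.
2. Downsample to a common depth, because depth affects diversity.
3. Compute D = exp(−Σ p ln p) from clonotype frequencies p. Compare per-mouse log10(D_after/D_before) between groups, since only the excess supports a TRP-2 effect. Equal declines do not establish vaccine failure.
4. Total the frequencies in bins divided at 0.01%, 0.1% and 1%, and compare V/J usage. The top bin and recurring segment biases may discriminate better than diversity.
5. Sequence multimer-sorted cells to confirm candidates, because bulk patterns may not hold in specific cells.
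6. Include buffer-only mice to measure handling and time effects. Evidence on the size and cause of the empty-vector decline is limited.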